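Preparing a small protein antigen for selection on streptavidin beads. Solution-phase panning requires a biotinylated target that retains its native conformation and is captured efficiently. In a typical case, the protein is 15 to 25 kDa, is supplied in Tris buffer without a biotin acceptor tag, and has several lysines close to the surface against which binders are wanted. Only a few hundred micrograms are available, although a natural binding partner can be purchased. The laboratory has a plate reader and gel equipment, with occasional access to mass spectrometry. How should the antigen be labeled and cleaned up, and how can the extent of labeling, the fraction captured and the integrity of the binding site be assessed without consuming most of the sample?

I would label lightly with NHS-PEG4-biotin, aiming for about one biotin per molecule, so that any given lysine near the binding site remains free on most molecules.

1. Exchange into PBS at pH 7.2 to 7.4 using a 7 kDa cutoff spin desalting column, because Tris competes for the reagent. Use two passes and low-binding tubes, aim for 0.5 to 1 mg/mL, and reserve some unlabeled protein.
2. Label three 15 µg portions at twofold, fivefold and tenfold molar excess for 30 minutes at room temperature. For a 20 kDa protein, 15 µg is 0.75 nmol. Dissolve the reagent in dry DMSO just before use.
3. Quench with 50 mM Tris and desalt twice, since leftover biotin competes for the beads.
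4. Incubate 1 to 2 µg with excess streptavidin beads, then run equivalent amounts of input and supernatant on a gel. Aim for at least 70% depletion, with unlabeled protein as a control for sticking.
5. Estimate labeling by gel shift. Heat 1 µg in sample buffer, cool, add excess streptavidin and run without reheating. Intact mass spectrometry gives the actual distribution, at about 474 Da per label. Skip the HABA assay, which consumes too much protein.
6. Coat wells with the binding partner, titrate in labeled antigen and detect with streptavidin-HRP, checking that unlabeled antigen competes. Also confirm that antigen-loaded beads pull down the partner while empty beads do not, since this matches the selection format.

Scale up the lowest ratio that gives good capture and binding, keeping the protein concentration unchanged, and freeze single-use aliquots at -80°C.

If binding suffers, label at pH 6.5 overnight at 4°C to favor the N-terminus, provided it is free and away from the site. Maleimide-biotin is better if there is a single exposed cysteine elsewhere. If you can express the protein, an AviTag labeled with BirA is the most dependable fallback.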